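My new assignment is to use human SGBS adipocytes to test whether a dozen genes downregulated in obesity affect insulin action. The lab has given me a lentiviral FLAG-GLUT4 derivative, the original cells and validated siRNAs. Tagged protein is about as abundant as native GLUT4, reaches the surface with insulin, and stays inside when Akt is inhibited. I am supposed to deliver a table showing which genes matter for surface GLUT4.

A table like that needs believable negatives, and nothing yet shows that FLAG-GLUT4 responds to knockdowns as native GLUT4 does. Reporters can miss such effects despite passing these checks. The evidence is narrow and comes from mouse cells, so I'll have to test ours.

With only twelve genes, measuring endogenous GLUT4 in the original cells is my best route. LM052 suits human adipocytes better than LM048, but I'll verify that insulin raises its staining and GLUT4 siRNA reduces it. Failing that, I'll use plasma membrane fractionation backed by glucose uptake.

If we want the FLAG line for larger work, I'll silence around ten regulators, such as RAB10, STX16 and VPS45, to similar depths in both lines. I'll measure surface GLUT4 and transferrin receptor at zero, submaximal and maximal insulin, normalise to non-targeting siRNA, and fit FLAG-line response = intercept + slope × original-line response. I need a slope approaching one without excess scatter. Agreement for transferrin receptor alone would point to the reporter. Until I've retested, unchanged FLAG staining goes into the table as "reporter unaffected".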